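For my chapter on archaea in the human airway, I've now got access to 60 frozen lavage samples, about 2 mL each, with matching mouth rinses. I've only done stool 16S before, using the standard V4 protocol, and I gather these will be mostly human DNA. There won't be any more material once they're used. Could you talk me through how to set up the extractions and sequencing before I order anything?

I'd extract total DNA, screen by archaeal qPCR, and sequence with archaea-targeted primers, since standard V4 will yield few archaeal reads. Skip host depletion, which can lose microbes damaged by freezing, and shotgun sequencing, which would be overwhelmingly human.

Order only enough for a pilot first. Spike saline containing human cells with about 10 to 10,000 Methanobrevibacter cells to establish your detection limit. Compare two primer pairs, checking coverage of Methanobrevibacter and Nitrososphaeria in SILVA TestPrime and sequencing the products to expose human amplification.

Thaw each lavage once, spin at about 16,000 g for 15 minutes, and save the supernatant. Bead-beat the pellet, because methanogen walls resist lysozyme, using a kit such as ZymoBIOMICS DNA Microprep. Elute in 30 to 40 µL and bank half. Randomize patients across batches with two blanks each, and handle mouth rinses separately. Work well away from stool, which carries the very methanogens you're seeking, and ask whether saline or bronchoscope controls were saved.

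From the pilot onward, put blanks through the same archaeal qPCR and primers. Methanogens and other archaea can turn up in extraction blanks, and the mostly bacterial contaminant lists won't flag them, so compare exact variants and counts with your controls before attributing any to the airway.

Sequence positives, their matching rinses and all blanks, even those without a band, at 2 × 300 with unique dual indexes. Use about 35 cycles, keeping nested PCR as a fallback because it magnifies contamination. Run ordinary V4 too, to help judge oral carryover.

Expect many negatives. With a measured detection limit, those still make a sound result for your chapter.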